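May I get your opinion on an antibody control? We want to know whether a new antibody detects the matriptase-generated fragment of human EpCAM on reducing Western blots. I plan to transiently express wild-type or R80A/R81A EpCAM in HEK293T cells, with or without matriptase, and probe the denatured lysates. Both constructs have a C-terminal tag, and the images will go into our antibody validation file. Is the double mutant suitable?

Yes, it is. The trouble with R80A/R81A arises when a mouse has to rely on it for EpCAM function. Homozygotes have severe intestinal leakage and die at about two to three weeks, although the protein's abundance and location look normal. That work calls for R80Q or R80L, assessed against Epcam and intestinal matriptase knockouts.

You are using the protein as denatured material on a blot. Its only job is to supply a lane containing EpCAM without the fragment, and the double substitution prevents detectable cleavage in these cells.

Run your four conditions with an empty-vector control on duplicate gels, loading equal protein. Probe one blot with the new antibody and the other for the tag. The tag blot will show whether both constructs were expressed and whether wild type was cut. Look for a matching band with the new antibody that strengthens with matriptase and is absent from the mutant and empty-vector lanes.

You don't need another construct, so run the validation as planned.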